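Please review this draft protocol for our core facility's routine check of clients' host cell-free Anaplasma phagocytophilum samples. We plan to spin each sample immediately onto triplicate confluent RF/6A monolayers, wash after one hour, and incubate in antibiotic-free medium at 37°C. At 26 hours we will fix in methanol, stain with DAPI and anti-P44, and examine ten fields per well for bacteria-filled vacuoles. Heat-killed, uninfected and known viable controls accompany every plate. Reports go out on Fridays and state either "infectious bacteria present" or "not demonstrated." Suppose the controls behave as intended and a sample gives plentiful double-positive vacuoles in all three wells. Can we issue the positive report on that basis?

The report claims only that infectious bacteria are present, so I need to know whether anything else could leave plentiful double-positive vacuoles in those wells.

The spin will drive dead bacteria and debris onto the cells along with live organisms, and some will survive the wash or be engulfed. Dead bacteria keep their DNA and P44, so double staining alone wouldn't persuade me. But we are scoring bacteria-filled vacuoles, which Anaplasma builds by entering a cell and dividing, and 26 hours is enough for these to develop. The heat-killed control undergoes the same spin and wash and doesn't produce them. Heating might alter adhesion or staining, but even well-preserved dead organisms should remain as scattered dots or irregular clumps.

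Could ready-made vacuoles arrive with the sample? Intact infected cells from the client's culture would carry them, but these preparations are host cell-free. An occasional straggler that survived both preparation and washing wouldn't account for plentiful inclusions within the RF/6A cells of three wells.

Live bacteria could also splash over from the viable control. That should give sparse, uneven infection, and I can't reconcile it with abundant vacuoles in every replicate alongside clean negative wells. Those negatives also rule out an already infected cell stock or host structures binding the antibody, while P44 staining argues against an unrelated contaminant from the sample.

The remaining steps mostly lose signal. Bacteria can die in transit, wash away or sit outside the ten fields, which could hide a weak positive, and "not demonstrated" allows for that. Methanol stops the infection where it stands, so waiting until Friday adds nothing to the wells. Centrifugation does assist contact, but we aren't reporting a titre or infectivity in an animal.

I see no realistic route to a false positive with this result. We can issue "infectious bacteria present" under the protocol as drafted.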